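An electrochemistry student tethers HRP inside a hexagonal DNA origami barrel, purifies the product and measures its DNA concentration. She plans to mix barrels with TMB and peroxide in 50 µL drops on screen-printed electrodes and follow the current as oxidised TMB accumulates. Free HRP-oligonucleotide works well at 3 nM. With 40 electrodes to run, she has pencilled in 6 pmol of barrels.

**Why might 6 pmol be wrong?**

It equates one barrel with one free enzyme, although barrels may be empty or alter catalysis. At pH 5, open tubes can lose about four-fifths of the activity per mole with oPD, and more with TMB. Well-loaded closed cages can instead gain almost tenfold with ABTS at pH 7.5. The evidence conflicts and the cause is untested, so she must check her barrel.

**What should she measure first?**

She should record blank-corrected initial current slopes for independent loadings, spanning 0.1 to 40 times 3 nM. Her reference is free conjugate plus non-binding barrels, in matching buffer, substrate and solvent. Mock-loaded, purified barrels lacking tethers expose residual free HRP. Dividing slope per nM of barrels by slope per nM of conjugate gives r, which includes occupancy.

**How does that set the quantity?**

She needs 3 / r nM, totalling 6 / r pmol. A hypothetical r of 0.1 means 60 pmol. She should confirm the signal at her reading time, add pilots and repeats, and divide by purification recovery.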